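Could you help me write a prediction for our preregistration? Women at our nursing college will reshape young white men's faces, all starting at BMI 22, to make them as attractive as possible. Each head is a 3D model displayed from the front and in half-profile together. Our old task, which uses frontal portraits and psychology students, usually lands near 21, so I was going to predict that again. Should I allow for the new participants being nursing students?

The display deserves the larger allowance. Changing rater groups tends to move the optimum very little, whereas two-view 3D raises it by roughly 1.4 BMI units over frontal photographs. Predict about 21 + 1.4 = 22.4, and drop the expectation that women will slim these faces. If you can get settings from a matching 3D display, anchor on those even if the raters differ. The correction has a narrow evidence base, so have your participants complete both versions in randomized blocks and average their paired differences to check it.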